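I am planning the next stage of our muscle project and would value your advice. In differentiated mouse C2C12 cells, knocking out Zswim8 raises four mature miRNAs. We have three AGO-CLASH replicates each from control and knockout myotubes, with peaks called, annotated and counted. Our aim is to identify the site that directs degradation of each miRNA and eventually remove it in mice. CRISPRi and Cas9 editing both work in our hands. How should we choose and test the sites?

Start from the full peak set, including sites with few reads. The choice that matters most is how you order it. Chimera abundance mixes expression, binding and ligation efficiency, and says little about whether a site makes the extensive 3′ contacts that usually commit a miRNA to degradation.

**Build the duplexes.** Lengthen every peak by about 10 nucleotides on its upstream side so that those contacts are included, then predict pairing.

**Filter strictly.** Accept 5′ UTRs, 3′ UTRs and noncoding RNAs, including largely nuclear transcripts. A site needs an exact seed match (6mer, 7mer-A1, 7mer-m8 or 8mer), no stretch of eight or more mismatches after the seed, and an unbroken run of at least six pairs within the miRNA's last 13 nucleotides. Score vertebrate phyloP separately over the seed match and the 3′-pairing segment, and require both to be positive.

**Rank the survivors.** Calculate hybridization energy in RNAhybrid using the miRNA's 3′ region by itself. The most negative site goes first. This ranking has a mixed record across labs, so try it on known pairs present in your libraries, such as Nrep and miR-29b. Recovering them is only partial reassurance, since such pairs inspired the criteria.

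**Screen about twelve transcripts.** Choose roughly three per miRNA, and verify that your CRISPRi myotubes express them and retain ZSWIM8-dependent decay. Two guides must each increase the miRNA without increasing its passenger strand.

**Confirm before making mice.** Delete each endogenous site, and be prepared to lose perhaps half your hits. Test the deletions in both Zswim8 backgrounds. If the knockout still adds an increase, combine deletions, because a minor trigger may show itself only once the dominant one is gone.

You may solve just one of the four miRNAs, or none. Investigate redundant triggers, residual transcript and differences in cell state before admitting less conserved or less extensively paired sites.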